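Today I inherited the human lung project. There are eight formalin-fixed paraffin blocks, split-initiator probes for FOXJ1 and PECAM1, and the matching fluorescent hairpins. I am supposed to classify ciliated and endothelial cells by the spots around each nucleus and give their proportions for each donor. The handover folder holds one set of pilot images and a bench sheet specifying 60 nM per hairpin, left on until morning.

That much hairpin all night could add target-independent spots, and I would overcall both types. I could stop sooner, but lung autofluorescence might swallow the dimmer real signal. I'll keep 12 to 16 hours and cut each hairpin to 6 nM instead. I only have one group's word for the improvement, so adjacent sections get 6, 20 and 60 nM first, each paired with a probe-free slide to show the false counts. I'll settle on the lowest concentration at which airway ciliated cells and vessel linings still score reliably.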